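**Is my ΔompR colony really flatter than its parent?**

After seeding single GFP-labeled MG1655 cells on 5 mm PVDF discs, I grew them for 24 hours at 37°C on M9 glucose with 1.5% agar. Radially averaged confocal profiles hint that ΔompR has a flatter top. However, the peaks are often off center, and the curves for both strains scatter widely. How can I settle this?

Remake the comparison as ΔfliC versus ΔfliC ΔompR. Those displaced peaks suggest flagellar movement, which persists on PVDF despite the firm agar underneath. Averaging around a lopsided colony smears out the very curvature you want to measure. Removing flagellin gives repeatable, axially symmetric colonies without any need to knock out phase-variable adhesins such as *flu*. The evidence is qualitative, so verify that your new colonies are circular and have matching profiles in different directions, then compare slopes across replicates. Your answer will cover only those OmpR effects that do not require flagella.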